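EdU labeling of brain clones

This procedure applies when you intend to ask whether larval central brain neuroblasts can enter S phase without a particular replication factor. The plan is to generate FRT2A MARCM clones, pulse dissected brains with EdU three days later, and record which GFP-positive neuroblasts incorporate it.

1. Begin with one GAL4 and two tub-GAL80 copies beyond FRT2A on one arm. Neuroblasts can turn green by switching off intact GAL80, and this dosage limits that in reporter lines.

2. Count clones in about 20 lobes each from matched unshocked and shocked siblings, because background may remain.

3. Stain for the factor, since EdU-positive clones may be heterozygous. If protein could linger, first try a GAL4-independent marker distal to the FRT on the GAL80 arm, which mutants lose.

4. Judge the factor's necessity from confirmed mutants alone.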